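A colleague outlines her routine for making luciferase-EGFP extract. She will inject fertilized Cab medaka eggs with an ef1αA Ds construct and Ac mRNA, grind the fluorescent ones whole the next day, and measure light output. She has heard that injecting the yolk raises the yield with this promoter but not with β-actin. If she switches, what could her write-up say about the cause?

Whole-egg readings include protein made outside the embryo proper. That probably explains the roughly 3.5-fold activity after yolk injection, since fluorescence then lies mainly in the yolk. The promoter difference is unsettled: ef1αA may be especially active in the yolk syncytial layer, or the plasmids may persist differently. Offer both as possibilities.

The switch is worthwhile despite slightly lower survival. Inject 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA into one-cell yolks. Confirm the gain against cytoplasmic injection on split clutches, subtracting uninjected background, and report activity per injected egg.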